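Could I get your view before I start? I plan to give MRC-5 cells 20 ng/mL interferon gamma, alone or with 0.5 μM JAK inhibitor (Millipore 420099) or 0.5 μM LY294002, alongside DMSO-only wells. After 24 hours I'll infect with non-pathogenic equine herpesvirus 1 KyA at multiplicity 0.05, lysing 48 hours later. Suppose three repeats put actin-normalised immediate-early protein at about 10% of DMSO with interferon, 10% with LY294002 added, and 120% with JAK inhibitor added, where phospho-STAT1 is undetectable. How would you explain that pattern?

I'll follow a fibroblast through this. Within minutes of meeting interferon gamma, its JAK1 and JAK2 phosphorylate STAT1, and over the following hours it builds up antiviral proteins. By 24 hours it is well defended, and even if the medium is changed at infection, those proteins linger. At multiplicity 0.05, only about one cell in twenty is infected initially, so the immediate-early protein I see 48 hours later reflects both expression and spread. With the JAK inhibitor present from the start, the cell never receives the warning.

Could that inhibitor simply boost the virus by itself? An infected fibroblast may release type I interferon to warn its neighbours, and the inhibitor would silence that too. But to turn 10% into 120% while the added interferon kept working, it would need a roughly twelvefold independent effect. I would also need interferon gamma to keep protecting cells with its receptor kinases blocked and phospho-STAT1 undetectable, which is implausible. Silencing endogenous interferon could easily explain the extra 20%, as could blot variation, and an inhibitor-only well would size that contribution.

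The cell given LY294002 has a milder experience. Half-maximal inhibition of purified PI3K takes roughly 1 μM, and cells, with their abundant competing ATP, usually need 10 to 20 μM. At 0.5 μM, I expect most PI3K signalling to continue, so unchanged protection tells me little about that pathway.

I would explain the pattern as interferon gamma suppressing KyA immediate-early protein accumulation by about 90% through JAK signalling, most likely via STAT1-induced genes, with JAK inhibition abolishing the protection. I wouldn't claim that STAT1 itself is proven necessary or that immediate-early transcription is the direct target. I'd report only that 0.5 μM LY294002 had no effect, and if you want to exclude PI3K, use a dose shown to suppress phospho-AKT.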